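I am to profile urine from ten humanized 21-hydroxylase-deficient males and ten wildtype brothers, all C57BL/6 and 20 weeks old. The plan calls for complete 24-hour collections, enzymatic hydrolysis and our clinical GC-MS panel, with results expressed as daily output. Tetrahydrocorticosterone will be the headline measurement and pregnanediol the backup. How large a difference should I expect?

Unequal urine dilution is the obvious concern, but total daily output takes care of that. What bothers me more is that the analyte list was written for a different species. Urine shows a hormone only after the body has processed it, so a sensible human target may be scarce in an animal with other disposal routes.

Here that threatens both measurements. Tetrahydrocorticosterone happens to be undetectable in these males whatever their genotype, and distinguishes mutants only among females. I should expect two sets of blanks, which could be misreported as no defect. Pregnanediol is uncertain, because mice add more hydroxyls to progesterone than human analogy predicts.

The large difference should lie in tetrahydroprogesterone bearing three additional hydroxyls, probably at 6, 11 and 16, which rises in mutants of either sex. I'll acquire full scans of methyloxime-trimethylsilyl derivatives, keep peaks that the library can't name, and search at the calculated m/z 683, 652 and 562. Tetrahydrocortisol shares the formula, so I'll examine the entire spectrum and retention index before choosing ions for quantification.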